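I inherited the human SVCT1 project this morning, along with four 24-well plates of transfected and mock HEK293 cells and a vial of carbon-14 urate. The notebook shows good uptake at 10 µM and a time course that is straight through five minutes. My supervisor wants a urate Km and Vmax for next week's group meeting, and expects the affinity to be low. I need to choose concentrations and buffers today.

I need millimolar urate, and neutral buffer will struggle to hold it. At pH 10 I can reach 1.5 mM. My instinct is to write off over half the signal for dianion and unhappy cells, but that presumes uptake follows the monoanion and drops on either side of neutrality. SVCT1 moves urate about equally well at pH 7.4 and 10 over five minutes, so I will plan on a full signal.

The support for that is slim, so plate one gets 10 µM tracer at both pH values, with equal sodium and 20 mM CAPS in the alkaline wells. I will divide counts per milligram of protein per minute by medium counts per microlitre, subtract the corresponding mock, and put a confidence interval on the ratio of these clearances.

Given a ratio near one and intact monolayers, the other plates get the alkaline series. Clearance times concentration gives v for fitting v = Vmax × S/(Km + S). My slide must say pH 10, and admit that a Km near my top concentration is only loosely determined.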